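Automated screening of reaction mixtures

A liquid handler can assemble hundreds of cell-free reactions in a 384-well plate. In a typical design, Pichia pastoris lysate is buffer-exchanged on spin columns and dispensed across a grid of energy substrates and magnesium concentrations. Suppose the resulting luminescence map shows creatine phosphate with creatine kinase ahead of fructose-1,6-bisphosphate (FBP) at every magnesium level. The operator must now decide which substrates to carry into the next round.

Repeat the screen with lysate that has been neither gel-filtered nor dialysed before eliminating FBP. Every well on the first plate shared one preparation, and its spin column probably removed small molecules needed for glycolysis. FBP depends on that pathway, while creatine phosphate regenerates ATP through the added kinase. Omitting the column can turn FBP from the loser into the winner by about twofold in Pichia. Dispensing NAD and phosphate into exchanged lysate does not appear to achieve the same thing.

1. Suspend washed cells at 1 mL per gram in 30 mM HEPES (pH 7.4), 100 mM potassium acetate, 2 mM DTT and protease inhibitors. Bead-beat cold with 0.5 mm zirconia beads, initially for two 15-second cycles. Spin for five minutes at 1,500 g, then ten at 8,000 g.

2. Buffer-exchange one aliquot and keep the rest crude. Cross both preparations with both substrates, starting at 20 mM and 35% lysate. Use a single reporter and template-free wells.

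3. In crude lysate, dispense triplicates of all eight combinations with and without 0.33 mM NAD, 0.15 mM cyclic AMP and 20 mM phosphate. Retain only what helps, since NAD can reduce output.

4. Vary FBP, magnesium, buffer, nucleotides and potassium in a central composite design, fitting squared and pairwise terms, because FBP interacts with magnesium, buffer and nucleotides. Start near 40 mM FBP, 7.6 mM magnesium acetate, 60 mM HEPES, 140 mM potassium acetate, 0.5 mM ATP, 1 mM other nucleoside triphosphates and 0.1 mM amino acids. Give creatine phosphate its own optimisation.

5. Examine lack of fit and predicted R², then test the recipes in independent lysates. This matters because support for the twofold figure is limited, and a well-tuned creatine system may narrow the gap.

Advance crude lysate with FBP if it equals or exceeds the best alternative. If later work requires buffer exchange, keep creatine phosphate.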